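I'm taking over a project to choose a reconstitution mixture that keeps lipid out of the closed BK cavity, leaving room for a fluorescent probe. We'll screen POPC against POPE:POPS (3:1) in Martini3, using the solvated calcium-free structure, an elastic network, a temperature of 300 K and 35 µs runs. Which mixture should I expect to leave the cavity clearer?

The screen ranks environments around a protein that can barely change shape, whereas the real protein will be free to move. A ranking obtained in one state needn't carry over to another, because different things may limit entry in each.

As written, I expect POPE:POPS to win, with little lipid in either cavity. But that is the answer for a wet pore. Atomistic calcium-free BK usually tightens and expels its water, while the Martini3 model can retain it, perhaps owing to the network. Without water, far more lipid gets in and the two mixtures come out practically level, though the evidence for this is sparse. I could recommend a mixture that does nothing for the fully closed channel.

Since hydration may decide both the amount and the ranking, I'll screen each mixture twice. One copy stays solvated. In the other, I'll empty the cavity and repel water beads from a sphere about 1.1 nm in radius. Both get 1 kJ/mol/nm² backbone restraints. I'll tentatively treat wet as intermediate and dry as fully closed, and favour POPE:POPS for this purpose only if its advantage survives in the dry pore.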